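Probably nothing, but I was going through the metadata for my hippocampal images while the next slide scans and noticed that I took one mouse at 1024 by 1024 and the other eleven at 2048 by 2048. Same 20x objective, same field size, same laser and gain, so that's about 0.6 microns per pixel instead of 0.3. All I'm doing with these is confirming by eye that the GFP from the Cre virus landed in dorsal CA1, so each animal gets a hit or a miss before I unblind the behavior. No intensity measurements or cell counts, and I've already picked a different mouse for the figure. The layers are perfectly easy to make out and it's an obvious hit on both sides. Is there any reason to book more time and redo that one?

No, there's no reason to redo it. At 0.6 microns per pixel you have far more resolution than you need to place GFP in dorsal CA1, where the pyramidal layer alone is roughly 50 microns thick. You can see the layers and the hit is obvious on both sides, so finer sampling wouldn't change the call.

Note the 1024 by 1024 setting in your imaging log, and give both pixel sizes if you report them in the methods. Score that mouse as a bilateral hit, finish the other calls, and unblind as planned.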